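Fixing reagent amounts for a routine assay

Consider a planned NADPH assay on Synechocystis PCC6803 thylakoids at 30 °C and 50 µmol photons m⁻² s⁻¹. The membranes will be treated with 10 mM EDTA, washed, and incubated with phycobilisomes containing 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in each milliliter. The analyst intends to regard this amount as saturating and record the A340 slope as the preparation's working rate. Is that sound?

It is sound. A rate from stripped Synechocystis membranes understates their capacity when they go directly from the washes into the cuvette, because hardly any light-harvesting antennae remain. This preparation already receives phycobilisomes, in an amount that roughly doubles the stripped rate at this irradiance. Twice as much brings no further increase, so a larger addition would only use up purified protein. The analyst should keep the stated dose, spin down the membranes to remove whatever has not bound, and record the slope as planned.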